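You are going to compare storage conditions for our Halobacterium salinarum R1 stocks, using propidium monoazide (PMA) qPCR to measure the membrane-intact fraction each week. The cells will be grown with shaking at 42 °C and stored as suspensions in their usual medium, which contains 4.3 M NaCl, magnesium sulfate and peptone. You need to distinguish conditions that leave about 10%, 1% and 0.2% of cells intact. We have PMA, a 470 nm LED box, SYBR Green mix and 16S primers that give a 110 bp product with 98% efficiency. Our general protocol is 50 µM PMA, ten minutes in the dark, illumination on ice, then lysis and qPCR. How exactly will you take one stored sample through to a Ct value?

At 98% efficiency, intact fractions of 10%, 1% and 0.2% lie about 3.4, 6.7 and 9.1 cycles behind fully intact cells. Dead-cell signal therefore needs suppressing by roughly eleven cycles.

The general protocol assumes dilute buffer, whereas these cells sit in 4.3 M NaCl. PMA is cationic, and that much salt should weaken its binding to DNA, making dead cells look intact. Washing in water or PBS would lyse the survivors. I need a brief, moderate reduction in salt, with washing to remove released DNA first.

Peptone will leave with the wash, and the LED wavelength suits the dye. Can weakly bound dye block 99.9% of templates within just 110 bp? That is unlikely, so I will replace the primers with a pair spanning about 580 bp.

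Length alone tends to leave a percent or two of dead signal. Reaching about 0.1% also takes EDTA to disaggregate the S-layer. That requirement, and the buffer live cells tolerate, are experimental findings, on limited evidence, and cannot be calculated. Killed aliquots with and without EDTA would show the difference.

I will pellet one sample, remove the magnesium-rich medium and resuspend in 0.5 mL of 2 M NaCl, 25 mM KCl and 15% sucrose. I will add 5 µL of 0.5 M EDTA in that buffer, wait ten minutes, and divide it into untreated and 50 µM PMA halves. Ten minutes of darkness and forty of illumination on ice follow. Finally, I will lyse 5 µL in 45 µL water and use 1 µL per 10 µL qPCR to obtain each Ct.

I will calibrate with live and killed mixtures down to zero live cells, and check microscopically that aged cells round up without bursting. I am reasonably confident overall, and least sure at 0.2%.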